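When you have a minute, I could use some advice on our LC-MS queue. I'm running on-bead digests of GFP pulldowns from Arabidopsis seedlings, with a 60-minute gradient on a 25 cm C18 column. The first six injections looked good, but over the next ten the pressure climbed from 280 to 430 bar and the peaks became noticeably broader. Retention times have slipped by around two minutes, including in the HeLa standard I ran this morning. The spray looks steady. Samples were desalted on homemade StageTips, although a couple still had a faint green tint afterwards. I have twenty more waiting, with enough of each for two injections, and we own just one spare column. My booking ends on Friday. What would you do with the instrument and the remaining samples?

Pause the queue and clean up the remaining samples before fitting the spare. Most likely, pigments and lipids are fouling the column, given the green tint and the shift in HeLa. Bead or StageTip particles blocking the inlet come next, followed by a restricted line or emitter.

Depressurise, disconnect the column and check pressure at your usual flow. If it is abnormally high, isolate and replace the blocked part. Otherwise, test the emitter if separate, replace any trap, and wash the column away from the source at reduced flow with 80 to 95% acetonitrile for an hour, adding isopropanol if permitted. Re-equilibrate, then run a blank and HeLa. If pressure, peak width and retention haven't recovered within half a day, fit the spare.

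Meanwhile, try ethyl acetate extraction on half of one green sample. Vortex the aqueous, acidified digest with an equal volume of water-saturated solvent, spin, discard the upper layer and repeat twice. Dry, desalt again, elute with 40% acetonitrile to leave pigment behind, then dry, redissolve and spin hard before loading. If recovery is good, treat all twenty alike, holding half in reserve. Peptide SP3 is the fallback.

Twenty runs need roughly 30 to 40 hours. Randomise them, run HeLa every five, and stop if pressure climbs 10%. Use leftover time to repeat the broadened runs.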